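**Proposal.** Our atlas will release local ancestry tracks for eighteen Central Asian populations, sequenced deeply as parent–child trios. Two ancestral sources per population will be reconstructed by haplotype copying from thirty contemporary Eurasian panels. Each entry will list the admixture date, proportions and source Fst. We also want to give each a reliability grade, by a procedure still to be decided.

**Review.** Phasing error would be most readers' first concern, but trios largely dispose of it.

I would look instead at the reliance on living stand-ins for unsampled groups. A distinction is recoverable only so far as the stand-ins take sides. Your thirty panels may divide sharply over one pair of sources and hardly at all over another, so readers going by the listed Fst would probably trust some poor tracks.

That figure can have next to no relationship with expected accuracy in real populations. The panel contrast Rst does better, though it accounts for only about a tenth of the variation. Please calculate it as the mean over panels of (Fa − Fb)² / [0.5 × (Fa + Fb)], where Fa and Fb are a panel's Fst to each source. No cutoff is established, so publish its rank beside Fst and expected accuracy. Where Rst and accuracy are both low despite substantial Fst, grade the entry as likely to lack adequate donors.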